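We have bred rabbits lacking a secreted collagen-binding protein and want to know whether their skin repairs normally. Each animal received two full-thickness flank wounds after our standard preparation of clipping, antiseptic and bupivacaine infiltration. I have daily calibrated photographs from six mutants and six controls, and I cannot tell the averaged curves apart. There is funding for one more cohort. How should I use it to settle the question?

Spend it on a comparison that includes wounds without bupivacaine. The drug can slow closure for days after the numbness fades, and it can take away the advantage that normal animals would have had. More rabbits on the same protocol could simply give you a more precise false negative. This concern rests on limited mouse evidence, and laboratories disagree, so let the cohort test it in rabbits.

1. Randomise each genotype to bupivacaine or saline, and run all four groups together. Arrange alternative pain relief with your vet and give it to every group, bearing in mind that systemic drugs can also influence repair.
2. Divide each day's wound area by its day 0 area to get f(t). Add up [f(t) + f(t+1)]/2 across daily intervals to obtain the area under the curve, where larger means slower. Analyse days 0–5 separately, since wounds can lag early and still finish together.
3. Average the two wounds so that each rabbit counts once. Estimate (mutant − control) with saline minus (mutant − control) with bupivacaine, with a confidence interval. Use your existing variance beforehand to size the groups for this interaction.
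4. Compare the two control groups. If bupivacaine slows them and also narrows the genotype gap, that indicates masking.
5. Measure the protein in your stock's skin, and try a second background before generalising. Animals that make little of it may have little to lose.
6. If a deficit appears, apply purified protein to one wound and vehicle to the other in mutants, and look for rescue.

Until then, describe the first cohort as showing no detectable difference under local bupivacaine. Add that the drug may conceal one and that the protein's role is still open.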